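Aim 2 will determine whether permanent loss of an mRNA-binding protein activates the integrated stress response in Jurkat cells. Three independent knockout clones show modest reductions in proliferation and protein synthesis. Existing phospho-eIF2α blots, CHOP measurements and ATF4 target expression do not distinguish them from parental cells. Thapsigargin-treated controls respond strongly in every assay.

These markers will be considered inconclusive, because they can miss mild, sustained activation, and thapsigargin validates only large responses. The primary endpoint will be ATF4 translation, measured by flow cytometry on four days. A red reporter will follow ATF4's upstream open reading frames, with GFP expressed from a separate, identical promoter. Median per-cell red/GFP will be normalized to same-day vehicle-treated parental cells. As no validated cutoff exists, activation will require values reproducibly above 1 across clones, with reversal by both ISRIB and re-expression of the deleted protein.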